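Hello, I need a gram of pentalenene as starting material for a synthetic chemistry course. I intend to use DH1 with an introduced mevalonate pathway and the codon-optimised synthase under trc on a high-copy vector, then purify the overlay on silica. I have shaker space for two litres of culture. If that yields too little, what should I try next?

Before reaching for richer broth, notice that all the extra precursor you make has to leave through a single reaction. A narrow exit fixes the flow however much is pushed towards it, and whatever backs up can shut down the supply as well.

Your exit is the synthase. The farnesyl diphosphate it leaves unused inhibits mevalonate kinase, so having too little enzyme probably throttles both ends. A poor batch would look like precursor starvation, and you could lose weeks strengthening the wrong half of the strain.

Change the synthase promoter first, or better still before you begin, since trc can fall short even with an optimised gene in many copies. Clone the synthase by itself under T7 on a ColE1-type vector and transform DH1(DE3), as ordinary DH1 can't transcribe it. Hold the pathway at moderate expression, with lacUV5 on p15A. Pentalenene titre should roughly triple, though not every synthase responds so well. Confirm that against trc in the same host, then grow your batch in Terrific Broth with 4% glycerol and one-fifth volume of nonane, at 30°C for 72 hours after induction.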